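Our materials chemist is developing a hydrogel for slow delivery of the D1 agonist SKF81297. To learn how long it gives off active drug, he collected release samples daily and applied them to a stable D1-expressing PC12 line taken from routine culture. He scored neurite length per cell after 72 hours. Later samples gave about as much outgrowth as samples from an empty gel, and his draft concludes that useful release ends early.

The reporter cells may be concealing continued release. PC12 cells secrete dopamine, and once they carry D1 they sprout without added drug, even as a stable line. Subtracting the empty-gel value cannot recover the response range that this background has used up.

He should repeat the bioassay with cells passaged and seeded in 10 µM haloperidol, which keeps D1 blocked. A day after seeding, he should rinse thoroughly, since leftover antagonist would make the released drug seem weaker. The samples then go on in medium containing 10 µM reserpine, which depletes dopamine by blocking its uptake into vesicles. Reserpine must stay in all wells for the full 48–72 hours, or spontaneous sprouting returns. Activity is neurite length per cell with loaded-gel sample minus that with empty-gel sample, both under reserpine.

Fresh SKF81297 at 10 µM should restore outgrowth, showing that a quiet baseline is not simply toxicity. Self-stimulation is inferred from drug effects in a single line, so he should pilot the doses and rinses before deciding when release ends.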